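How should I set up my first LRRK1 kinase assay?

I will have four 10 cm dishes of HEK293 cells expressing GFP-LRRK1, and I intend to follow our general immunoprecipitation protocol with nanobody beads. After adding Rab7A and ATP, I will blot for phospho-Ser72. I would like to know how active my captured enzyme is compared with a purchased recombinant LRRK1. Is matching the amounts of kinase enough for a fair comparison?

You could match the amounts perfectly and still underrate your enzyme. Many general protocols use 1% Triton X-100, and GFP-LRRK1 isolated from HEK293 cells that way is less active than when isolated in 0.3% CHAPS or 1% digitonin. All three bring down similar quantities, so the LRRK1 blot gives you no warning.

Make your lysis buffer with 0.3% (w/v) CHAPS, the cheaper of the two alternatives, and add phosphatase inhibitors. Leave Triton out of the washes too.

Bind 1 mg of lysate to 10 µL of packed beads for two hours, then wash, finishing in kinase buffer. Give the beads 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Use one of your dishes for a kinase-inactive construct to establish background.

CHAPS will bring you closer to the recombinant enzyme, though a gap may remain. With the reactions and exposures in their linear range, put both preparations on one blot and compare them as (phospho-Rab7A / total Rab7A) / LRRK1 signal.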